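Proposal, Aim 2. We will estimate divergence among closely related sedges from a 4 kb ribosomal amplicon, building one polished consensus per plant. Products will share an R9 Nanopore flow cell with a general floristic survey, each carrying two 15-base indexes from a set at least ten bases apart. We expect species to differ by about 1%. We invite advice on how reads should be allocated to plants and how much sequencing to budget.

Review. The open step involves deciding where each observation came from by reading a label that is itself full of errors. A forgiving rule keeps more observations, but also admits some from other sources. Their differences are systematic, so a majority vote cannot be trusted to cancel them as it cancels scattered noise.

Here the intruders would be reads from the survey plants. With these tags and this chemistry, allowing four edits instead of two can take average consensus error from roughly 0.2% to 2%, probably through such mixing. That exceeds the divergence you hope to measure, so branches would lengthen and identical plants could appear distinct.

The proposal should state that wide tag spacing and consensus calling do not make loose matching safe. Require both indexes, with at most two edits each. Budget for 100 or more filtered reads per plant, with 30 as the minimum. Below that minimum, try three edits, then resequence rather than going to four. Because the evidence for these figures is narrow, include a few deeply covered plants with independent references. Build consensuses from repeated subsamples at several depths, and buy more sequencing if error is still falling at the budgeted depth.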